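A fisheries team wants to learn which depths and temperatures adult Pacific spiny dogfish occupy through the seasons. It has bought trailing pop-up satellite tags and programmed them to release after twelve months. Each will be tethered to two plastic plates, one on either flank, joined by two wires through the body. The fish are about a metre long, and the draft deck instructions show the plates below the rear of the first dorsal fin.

**1. Will the planned position last twelve months?**

Probably not. The muscle there is thin, and wires can gradually travel through it, presumably because the tag keeps pulling. In the closely related spurdog, this can free the entire harness after about six to seven months.

**2. Where should the wires go?**

Move the plates forward until their front holes lie over the base of the first dorsal spine. Push a hollow needle from flank to flank through the cartilage where the spine starts, which feels firmer than muscle. Avoid the hard spine and the vertebral column. Pass a second needle parallel to it through the muscle, one hole spacing behind, then draw the wires through and secure the plates over silicone pads.

**3. What must the team verify?**

No exact depth is established, so it should first dissect a carcass of similar size to find the cartilage and confirm clearance. Evidence is limited in spurdog, and the placement is untested in this species. The team should examine recaptures for wire movement and early-surfacing tags for attached plates, which suggest pull-through.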